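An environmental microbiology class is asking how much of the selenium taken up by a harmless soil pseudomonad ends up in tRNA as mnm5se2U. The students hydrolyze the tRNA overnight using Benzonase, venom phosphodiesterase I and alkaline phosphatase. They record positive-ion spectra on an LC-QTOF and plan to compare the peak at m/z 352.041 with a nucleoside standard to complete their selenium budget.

Count the unidentified product near m/z 506.0 and the uridine-containing dinucleotide at 658.066 together with the free nucleoside.

**1. Why might the original plan leave selenium unaccounted for?**

Thorough hydrolysis with this mixture can deliver part of the mnm5se2U in a form 154 Da heavier, apparently as the dinucleotide is cut. Losing the dinucleotide therefore does not guarantee complete release as nucleoside. Nor does recovering a spike, which was never part of an RNA chain.

**2. How should the class establish whether this happens in its samples?**

They should search all elution times at 506.0 ± 0.2, then narrow the window. A convincing peak shows selenium's isotope pattern, yields modified-base fragments and is absent when the enzymes are incubated without RNA. Prior evidence is qualitative and from one source, so no standard correction exists.

**3. What number belongs in the budget?**

They should enter Σ(area/response factor) over the three forms, after checking that it stays steady under milder and harsher digestion. Using one shared factor gives a semiquantitative estimate. If the other forms are considerable and cannot be calibrated, the free nucleoside supports only an "at least" figure.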